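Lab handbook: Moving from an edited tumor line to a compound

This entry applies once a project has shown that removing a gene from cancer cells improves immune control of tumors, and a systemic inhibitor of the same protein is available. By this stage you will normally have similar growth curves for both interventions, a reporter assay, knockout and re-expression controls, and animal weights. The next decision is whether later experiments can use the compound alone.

Projects usually switch on this evidence, yet a compound can pass everything listed while depleting leukocytes and slowing growth by another route.

1. Count CD45+ cells per milligram around day five, because infiltration can reverse. Acriflavine can halve it although Ago2 deletion increases it.
2. Test both interventions against their controls in immunocompetent and Rag2-deficient hosts, because a benefit that persists without T and B cells does not require adaptive immunity.
3. Switch only when both readouts match, since growth alone cannot identify a mechanism.
4. Recheck each new model, as the evidence is narrow and laboratories disagree.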